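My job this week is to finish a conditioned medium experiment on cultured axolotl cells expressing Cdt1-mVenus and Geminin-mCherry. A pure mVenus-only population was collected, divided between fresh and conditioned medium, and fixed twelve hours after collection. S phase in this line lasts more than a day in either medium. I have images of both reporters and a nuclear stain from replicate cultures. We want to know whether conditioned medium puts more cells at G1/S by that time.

An axolotl FUCCI cell can be double-positive on entering S phase and again on approaching division. If these were unsynchronized cultures, color would leave me with "G1/S or G2/M." I would then need an EdU exposure outlasting G2 plus M, which marks the cells near division and leaves those at G1/S unmarked.

Could anything on these coverslips have reached the later window? Every cell began in G0/G1 and had twelve hours. Even one that started replicating immediately would be less than halfway through S at fixation. There is no G2/M group to separate, so the ordinary reading applies.

I'll use identical thresholds for the two media, call every double-positive nucleus G1/S, and divide by the total scored in each culture. I'll list mCherry-only nuclei separately, since they have already moved further into S. The comparison describes this one time point and does not give a proliferation rate.

Other groups have had mixed results with the reporter's timing, so while scoring I'll verify that the nuclear stain shows no condensed mitotic chromosomes.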